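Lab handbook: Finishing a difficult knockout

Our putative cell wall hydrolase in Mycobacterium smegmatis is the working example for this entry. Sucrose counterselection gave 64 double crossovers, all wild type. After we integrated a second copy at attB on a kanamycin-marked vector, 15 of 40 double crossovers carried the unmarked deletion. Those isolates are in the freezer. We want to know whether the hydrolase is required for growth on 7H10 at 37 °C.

Find out whether the deletion strain can give up its attB copy before calling the gene essential. A viable mutant might arise rarely, lose out to wild-type siblings or die on sucrose, so these counts cannot settle the matter. How often such counts mislead is unknown, so check each gene.

1. Verify the native deletion in the frozen isolate. The test depends on the attB copy being the only intact one.
2. Electroporate that isolate with an empty, hygromycin-marked vector that integrates at the same site. This is the decisive step, because replacing the resident vector creates a null without sucrose counterselection.
3. In parallel, electroporate an equal amount of the hygromycin vector carrying the hydrolase gene. This shows whether exchange works in these cells.
4. Plate on 7H10 with hygromycin alone at 37 °C, and keep the plates for late colonies. Kanamycin would select for the copy you want to remove, and a null may grow slowly.
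5. Patch for kanamycin sensitivity, since doubly resistant colonies probably retain the gene. Check candidate nulls by PCR and Southern blot to exclude an intact copy anywhere.
6. Divide verified swaps by micrograms of DNA for each vector. Comparable yields mean that the gene is dispensable here. Success with only the gene-carrying vector supports essentiality, which regulated depletion can corroborate.
7. Sequence nulls if they are very rare, because they may carry suppressors. If neither vector exchanges, use depletion, because the test has told you nothing.
8. If the gene is dispensable, passage the null without antibiotic and screen for vector loss to obtain an unmarked strain. Measure growth and complement any defect to tie it to the deletion.

Until this is done, report the counts and state that deletion was achieved only with a second copy present, leaving essentiality unconfirmed.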